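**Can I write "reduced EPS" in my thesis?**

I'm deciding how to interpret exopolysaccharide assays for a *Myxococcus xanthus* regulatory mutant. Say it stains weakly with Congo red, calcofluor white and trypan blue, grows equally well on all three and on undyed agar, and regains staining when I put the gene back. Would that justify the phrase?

Yes. Weak staining becomes ambiguous when the indicator stunts the strain, as Congo red does to ΔmrtX at 20–30 µg/mL. In that case, even rescue by the gene could simply reflect recovered dye resistance.

Your scenario has equal growth on dyed and undyed plates, which removes that concern. The three stains agree, and complementation ties the phenotype to your gene. Show the plates with their parent and negative controls, keep the claim qualitative, and write "reduced EPS."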